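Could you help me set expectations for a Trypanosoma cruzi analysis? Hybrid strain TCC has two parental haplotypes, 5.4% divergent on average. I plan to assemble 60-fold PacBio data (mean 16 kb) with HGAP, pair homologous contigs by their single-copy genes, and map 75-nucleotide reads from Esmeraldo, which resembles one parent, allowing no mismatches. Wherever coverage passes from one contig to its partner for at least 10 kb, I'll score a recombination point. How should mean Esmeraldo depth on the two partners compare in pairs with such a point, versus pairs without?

Let's imagine we finish with clean, reciprocal coverage switches that turn out to be wrong. The step our mapping can't check is assembly: if HGAP swapped haplotypes midway along a pair of contigs, the single-copy genes would still pair and the switch would still exceed 10 kb.

How easily could that happen? At 5.4% divergence, a 16 kb read spans roughly 860 differences, and we have about 30-fold coverage per haplotype if the 60-fold is per haploid genome. Corrected reads should therefore separate the haplotypes well. A swap needs a nearly identical tract or repeat that reads fail to bridge, and a reciprocal switch needs both partners to change phase. We might get occasional cases, but they are unlikely to dominate. Checking that long reads span each junction, anchored in distinguishing variants on both sides, will identify doubtful ones.

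Now we can work out depth. A 75-base read matches the other haplotype perfectly with probability 0.946 to the power 75, roughly 2%. Conserved stretches will raise that, and Esmeraldo's differences from the actual parent will cost some reads, but the contrast should remain strong.

So we expect pairs without a recombination point to be lopsided, with one partner deeply covered and the other low. Pairs with a point should have more similar, intermediate means, because each partner carries some Esmeraldo-like sequence. A central switch gives about 50:50, while one a fifth of the way along gives about 80:20. Summed depth should be similar in both classes.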